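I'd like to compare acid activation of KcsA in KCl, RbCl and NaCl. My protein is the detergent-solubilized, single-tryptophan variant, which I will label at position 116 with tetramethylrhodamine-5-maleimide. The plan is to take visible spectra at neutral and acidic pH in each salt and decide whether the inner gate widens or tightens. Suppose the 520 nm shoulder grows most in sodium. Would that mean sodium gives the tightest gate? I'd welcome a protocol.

Decide widening or tightening from fluorescence anisotropy in each salt, and let absorbance tell you only that the state has changed. The shoulder comes from H-dimers, pairs of dyes stacked face to face. In your heavily labeled construct it grows as acid opens the gate and the sites move apart, in all three salts. Your proposed reading would therefore call opening a tightening every time.

1. Prepare one batch with 0.4–0.6 dyes per subunit and another with about 0.05, and remove free dye. The first averages roughly two dyes per tetramer, while labeled channels in the second mostly have one.

2. Divide each batch among the three salts at both pH values, so that differences in labeling cannot pass for ion effects.

3. Record spectra of the heavy samples, subtract matched blanks, and calculate A520/A554. Expect acid to increase it.

4. Measure polarized emission from every sample and calculate r = (IVV − G × IVH)/(IVV + 2G × IVH). The letters after I give the vertical or horizontal settings of the excitation and emission polarizers, and G = IHV/IHH.

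5. For each condition, calculate r(sparse) − r(heavy). This is the extra depolarization from homo-FRET, the passing of energy between identical dyes. It diminishes as the sites separate.

6. Measure fluorescence lifetimes under the same conditions and confirm that they hold steady. A dye that emits sooner shows higher anisotropy even with no change in spacing.

7. Tabulate, for each ion, the acid-induced change in the ratio beside the change in extra depolarization. Leave these as optical quantities, since gate widths would require a model of the dimers and the mixture of labeling levels.

A larger shoulder in sodium would not show a tighter gate. Call the gate widened in each salt where the extra depolarization drops at constant lifetime.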